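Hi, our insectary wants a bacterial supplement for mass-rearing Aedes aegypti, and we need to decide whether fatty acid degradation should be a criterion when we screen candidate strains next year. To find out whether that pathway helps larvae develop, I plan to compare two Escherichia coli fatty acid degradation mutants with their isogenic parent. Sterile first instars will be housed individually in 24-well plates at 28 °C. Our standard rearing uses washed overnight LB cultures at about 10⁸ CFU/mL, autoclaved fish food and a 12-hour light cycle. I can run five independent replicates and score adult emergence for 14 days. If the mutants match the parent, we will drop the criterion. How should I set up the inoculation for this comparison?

Matching the parent would end the criterion, so the inoculation must give a real defect a chance to appear. The usual choice would be washed cells at 10⁸ CFU/mL for every strain.

One concern is that larvae could simply eat this inoculum. Assuming 0.3 pg dry mass per cell and 2 mL per well, 2 × 10⁸ cells supply 60 µg, against an assumed 500 µg for an adult. That is modest, but a severalfold error would make it substantial, and vitamins matter in much smaller amounts. The sum cannot exclude masking.

Growth is the sharper issue. If the food supports an assumed 10⁸ to 10⁹ CFU/mL, the standard inoculum has room for at most a tenfold increase, or about three doublings. Starting at 10⁴ requires at least a ten-thousandfold increase, or about thirteen doublings, on fish food. That contrast survives a severalfold error in capacity. A dense population grown in LB, where the pathway is largely dispensable, might therefore hide a weakness in using dietary fat. Yet a low dose alone could reveal a defect irrelevant to a heavily dosed supplement.

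Washing deals with medium carryover, the isogenic parent controls for strain background, and individual housing removes larval competition. Fourteen days, however, is long enough at 28 °C for delayed larvae to catch up.

The best plan is to inoculate each strain once at both 10⁸ and 10⁴ CFU/mL, using washed cultures matched by viable count, identical food rations and fresh cultures for each of the five replicates. Include uninoculated wells and record pupation and emergence daily. As a precaution, plate water from spare wells on days one and three to distinguish poor bacterial growth from poor support of larvae.

Any deficit is more likely at the low dose, although whether one exists is quite uncertain. Drop the criterion only if both doses exclude a delay large enough to matter in production.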